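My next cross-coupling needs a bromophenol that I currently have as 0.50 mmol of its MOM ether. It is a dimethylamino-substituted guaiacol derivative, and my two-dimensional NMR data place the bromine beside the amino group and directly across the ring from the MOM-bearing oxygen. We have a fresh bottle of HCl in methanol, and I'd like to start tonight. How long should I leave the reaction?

Your bromine is ortho to an amine and para to the emerging phenol, where HCl can remove it or swap it for chlorine. Change the acid before adjusting the time. With HBr, any bromine released should become Br₂, which can restore your compound. Slowly add acetyl bromide (0.30 mL per mmol) to a 0.1 M solution in dry methanol at −60 °C. After 30 minutes, warm to room temperature for about 12 hours, then evaporate to collect the hydrobromide. Evidence is sparse, so try a little tonight and look for both side products by LC-MS.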